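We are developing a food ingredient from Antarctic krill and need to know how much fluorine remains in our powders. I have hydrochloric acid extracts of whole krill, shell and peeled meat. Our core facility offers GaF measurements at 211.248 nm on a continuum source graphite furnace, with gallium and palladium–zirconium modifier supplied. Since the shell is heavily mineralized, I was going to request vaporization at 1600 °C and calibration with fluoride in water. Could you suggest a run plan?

GaF already forms efficiently at 1200–1300 °C, and further heat mainly strengthens interferences. Krill supplies both calcium and phosphate. At 1600 °C, expect otherwise harmless calcium to take away something like a fifth of your recovery, probably as CaF, while phosphate contributes more false absorbance. Standards in water will show neither effect.

1. Ask for a vaporization scan over 1000–1600 °C on a standard and each extract type, with excess gallium, modifiers and 500 °C pyrolysis. Settle slightly above the GaF peak, normally at 1300 °C. This step matters most.
2. Test fluoride recovery there with and without your shell's calcium and phosphate levels. The size of these effects is not well established across instruments or matrices.
3. Bring extracts to roughly 0.1 mg/L fluoride. If the background remains densely structured, dilute further while staying clear of the blank, because spiking cannot fix overlap.
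4. Prepare equally diluted portions with and without 0.1 mg/L added fluoride. Using integrated absorbance, calculate c = 0.1 × (A_sample − A_blank)/(A_spiked − A_sample) in mg/L, then scale back to the powder.
5. Confirm several identically prepared extracts by fluoride electrode.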